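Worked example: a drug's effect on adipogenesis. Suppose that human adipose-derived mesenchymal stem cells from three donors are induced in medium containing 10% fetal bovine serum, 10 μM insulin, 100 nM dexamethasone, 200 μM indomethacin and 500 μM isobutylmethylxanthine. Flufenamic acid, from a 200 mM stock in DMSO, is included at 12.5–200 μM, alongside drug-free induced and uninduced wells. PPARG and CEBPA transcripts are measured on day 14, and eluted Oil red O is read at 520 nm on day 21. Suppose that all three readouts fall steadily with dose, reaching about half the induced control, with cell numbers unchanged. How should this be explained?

I first wonder about the solvent, since it rises with dose and the drug-free wells may not be matched. A 200 mM stock gives about 0.006% DMSO at the lowest dose and 0.1% at the highest. Substantial suppression of adipogenesis generally takes several times that maximum, so I would not expect it to halve these readouts. Matching DMSO is sensible, but it is an unlikely explanation.

Could there simply be fewer cells, or less staining? Cell numbers are unchanged, and both regulatory transcripts fall along with lipid, which points to reduced differentiation.

I also notice that the medium contains 200 μM indomethacin, which already blocks cyclooxygenase and activates PPARγ. Further cyclooxygenase inhibition is therefore a poor explanation. Flufenamic acid can itself bind PPARγ and might interfere with that stimulation, or act through another target. This leaves the mechanism open without undermining the observed effect.

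I would conclude that flufenamic acid dose-dependently inhibits adipogenic differentiation of these cells under this induction cocktail, by about half at the top dose, with reduced PPARG and CEBPA expression accompanying lower lipid accumulation. Extending that to other conditions would need a test without indomethacin.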